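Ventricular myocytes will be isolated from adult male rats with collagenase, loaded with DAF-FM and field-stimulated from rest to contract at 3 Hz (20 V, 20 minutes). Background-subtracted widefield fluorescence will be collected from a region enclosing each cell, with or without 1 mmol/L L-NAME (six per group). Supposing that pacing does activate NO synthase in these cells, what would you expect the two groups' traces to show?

Let's follow one myocyte. It is isolated, loaded with dye and left at rest, and then it experiences about 3,600 calcium transients in twenty minutes. Three hertz is below a rat's normal heart rate, so a healthy, calcium-tolerant cell should cope. Each transient supports calmodulin-dependent NO synthesis, and oxidation products of that NO convert DAF-FM irreversibly into a brighter form. We are therefore recording accumulated NO exposure, and the slope reflects production.

The cell also shortens and thickens with every beat, which could mimic brightening in a small fixed spot or a confocal slice. Here we collect widefield light from a region enclosing the whole cell, so essentially the same dye stays in view. Any remaining motion effect should be a small ripple shared by both groups, with little ability to produce a sustained divergence.

Pacing may also acidify the cytoplasm slightly, but DAF-FM is largely insensitive to pH above about 6, well below what a beating cell should reach. Finally, the dye can leak, bleach or brighten under illumination. These effects could tilt both traces, but with matched, modest illumination they would have to be large or differ between groups to hide the response, and nothing here suggests that.

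We would expect untreated cells to show a gradual, modest rise above their resting baseline, developing over minutes and perhaps flattening later, without resolved beat-by-beat NO spikes. With the usual preincubation, 1 mmol/L L-NAME should largely suppress that rise while the cells continue contracting, leaving a nearly flat trace or slight background drift. The widening gap between the traces, each normalised to its resting fluorescence, is the NO synthase-dependent signal. If pacing stopped, we would expect the extra rise to subside without a prompt return to baseline.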